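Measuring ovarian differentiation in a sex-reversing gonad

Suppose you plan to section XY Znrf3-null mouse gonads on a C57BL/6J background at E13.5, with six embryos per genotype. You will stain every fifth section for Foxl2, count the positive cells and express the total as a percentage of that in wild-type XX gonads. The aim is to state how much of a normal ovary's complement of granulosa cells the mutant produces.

A Foxl2 count risks overstating that figure. Between E12.5 and E14.5, these mutants have a greatly enlarged population of supporting-like cells (SLCs), which express Pax8 and normally lie near the rete. Mutant SLCs also express more Foxl2 than those of a wild-type testis, so they can be scored as granulosa cells.

Simple exclusions are not dependable. Rejecting only bright Pax8 cells misses the SLCs that most resemble granulosa cells, because these have the most Foxl2 and the least Pax8. Cropping out the rete may leave SLCs elsewhere, and nobody has established how many a Sox9-negative rule removes. Instead, measure how much of your count is in question.

1. Collect XX and XY controls of the same stage and strain as the mutants.
2. Perform RNAscope for Foxl2, Pax8 and Sox9 on a few gonads from each group, with negative-control probes alongside.
3. Confirm that weak Pax8 signal registers above the negative-control background.
4. Mark the cells you would ordinarily call granulosa, and count how many carry Pax8, however faintly. Do this in the ovaries too, since their Foxl2-rich SLCs are also low in Pax8.
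5. Divide that number by all the marked cells to obtain the ambiguous fraction for each group. These cells are not confirmed SLCs, because other cell types express Pax8, and the faintest SLCs may escape detection.
6. Calculate the mutant's percentage of the XX value twice, first from the full counts and then with each count multiplied by one minus its group's ambiguous fraction.

Describe the stained counts as marker-defined in either case. If both percentages support the same conclusion, keep the usual count. If they do not, first try co-staining every sample, and report Foxl2-positive cells with and without Pax8 separately, retaining both groups because the Pax8-low cells could be immature granulosa cells.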